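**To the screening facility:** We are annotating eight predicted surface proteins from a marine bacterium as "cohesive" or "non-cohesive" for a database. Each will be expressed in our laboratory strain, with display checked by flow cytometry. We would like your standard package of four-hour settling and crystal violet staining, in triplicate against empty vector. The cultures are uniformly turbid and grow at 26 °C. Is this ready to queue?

**Reply:** Your "non-cohesive" label would be assigned whenever an indirect sign fails to appear. Such signs have prerequisites of their own, so the negative bin collects active samples along with inactive ones. Metabolic tracing has this trouble. In mice lacking the usual pathway, a labelled precursor can raise the coenzyme NAD+ without labelling it, probably because the marked ring is swapped out en route.

In our package, the prerequisites are that free cells assemble into clumps that sink, or that they grip the plate. Proteins acting only between closely pressed cells need do neither, and would enter the database wrongly labelled.

That kind of protein can show itself by slowing the break-up of a pellet despite two negative assays. Few examples are known, but please add the test before we start. We would spin 5 mL at OD600 0.5 in identical 15 mL tubes (3,200 × g, five minutes, 4 °C), leave the contents undisturbed, and roll at 33 rpm, sampling the top for two hours. A pilot would tune this so that your control disperses gradually. We would finish by resuspending fully, to check that growth or lysis doesn't explain a low curve. Send cultures for three independent runs, and give settling, biofilm and dispersal separate database fields.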